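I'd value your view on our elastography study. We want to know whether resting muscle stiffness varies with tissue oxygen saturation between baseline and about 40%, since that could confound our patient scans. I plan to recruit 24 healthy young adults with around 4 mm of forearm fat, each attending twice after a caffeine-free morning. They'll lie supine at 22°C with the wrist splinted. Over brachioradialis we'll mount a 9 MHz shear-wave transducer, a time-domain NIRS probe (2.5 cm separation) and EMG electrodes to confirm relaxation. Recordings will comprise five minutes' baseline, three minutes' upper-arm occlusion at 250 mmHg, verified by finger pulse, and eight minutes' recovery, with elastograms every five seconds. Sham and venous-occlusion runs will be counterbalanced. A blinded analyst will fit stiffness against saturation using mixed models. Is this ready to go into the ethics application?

A cuff changes more than oxygenation, so I first ask what else separates the occluded muscle from its baseline. Blood volume and vascular pressure can both alter shear-wave speed. Your venous-occlusion run and the total haemoglobin signal from NIRS give you a reasonable way to recognise those effects, while the sham covers drift and sustained probe pressure. The splint and EMG address muscle length and guarding. Fat could dilute the muscle signal, but 4 mm is manageable with time-domain NIRS at 2.5 cm.

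What troubles me more is whether these volunteers will reach the saturations you care about in patients. Resting muscle consumes oxygen slowly. As a rough estimate, forearm saturation starts at 65 to 70% and falls by four to six percentage points a minute during arterial occlusion. Three minutes would then leave most participants at around 50 to 55%. Some continuous-wave oximeters display steeper falls, but their scaling depends on assumptions about scattering, so I would not transfer their timings to your instrument.

That shortfall matters because a flat relationship down to 50% could be read as reassurance about 40%, although stiffness might change only at the lower end. The mixed model would be extrapolating, or relying on the few people who desaturate fastest. Venous occlusion is unlikely to fill the gap, and exercising the arm to speed the fall would itself alter stiffness. A longer occlusion is the simplest remedy and is generally tolerable in screened healthy adults, but it needs to appear in the application and consent form.

I would make one change before submitting: hold the arterial occlusion until saturation reaches about 40%, with a ceiling of around ten minutes and earlier release for discomfort. I am fairly confident that three minutes carries a substantial risk of missing your target range, though less sure how long each person will need. The rest can stay as planned.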